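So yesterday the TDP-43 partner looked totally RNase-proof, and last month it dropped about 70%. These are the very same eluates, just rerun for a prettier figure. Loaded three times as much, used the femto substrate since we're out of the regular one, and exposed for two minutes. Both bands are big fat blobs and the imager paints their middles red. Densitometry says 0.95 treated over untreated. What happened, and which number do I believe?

Believe last month's 70% drop, provided those bands were unsaturated. Yesterday's blot is saturated, which is what the red pixels mean, and the 0.95 should be discarded. The eluates are the same, so the difference comes from the measurement.

Tripling the load, switching to a far more sensitive substrate and exposing for two minutes pushed both bands past the detector's ceiling. Once that happens, extra signal goes unrecorded, the weaker band catches up, and the ratio drifts toward one. Background subtraction or contrast adjustment cannot recover the missing information.

The quickest check is to see whether the imager saved any shorter exposures. Otherwise, rinse the membrane, add fresh substrate and take a series from about 0.1 to 10 seconds. The difference may well reappear, although I wouldn't take the final number from this membrane, because heavy loading and local substrate depletion can compress the ratio even without red pixels. Open last month's raw file with the saturation warning on as well. If its untreated band was clipped, the true drop is probably larger than 70%.

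For the figure, rerun at the original load with borrowed regular substrate, or use a fluorescent secondary. If femto is all you have, dilute the secondary to around 1:100,000 and start with exposures of a second or so. Run the untreated eluate at full, half, quarter and eighth loads alongside the treated sample. That shows whether the response is linear, and a 70% drop should land just above the quarter lane. If eluate is running low, work out the antibody dilution on input lysate first.

Normalize the partner to unsaturated TDP-43 in each eluate, so that unequal pulldown doesn't pass for RNase sensitivity. These reruns all count as one biological replicate, so any error bars need to come from independent IPs.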